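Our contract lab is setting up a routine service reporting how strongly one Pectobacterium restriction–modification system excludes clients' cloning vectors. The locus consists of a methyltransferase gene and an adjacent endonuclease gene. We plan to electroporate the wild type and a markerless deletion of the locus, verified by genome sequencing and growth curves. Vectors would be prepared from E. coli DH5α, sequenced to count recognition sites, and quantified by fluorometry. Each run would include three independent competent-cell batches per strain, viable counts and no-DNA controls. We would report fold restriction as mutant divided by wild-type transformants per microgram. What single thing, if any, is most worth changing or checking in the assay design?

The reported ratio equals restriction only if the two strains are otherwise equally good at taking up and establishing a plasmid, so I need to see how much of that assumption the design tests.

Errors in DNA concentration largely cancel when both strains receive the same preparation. Other restriction systems cancel only if both strains express them alike. Have I any assurance of that? Deleting the whole locus takes away a DNA methyltransferase, and methylation can regulate promoters. Neither a genome sequence nor a growth curve would show a defense gene changing its expression. Keeping the methyltransferase would avoid the question, although these facts alone do not tell me whether it matters enough to justify a new strain.

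The reason to take it seriously is empirical rather than deduced: a Pectobacterium methyltransferase can keep a separate, methylation-dependent nuclease repressed, so that a whole-locus mutant gains a strong barrier against E. coli-methylated plasmids. The evidence is limited and this isolate may differ, but with all vectors grown in DH5α, the service risks badly understating restriction.

I would build an endonuclease-only mutant and report its transformants per microgram divided by the wild type's. As a one-time check, I would express the methyltransferase alone in the existing deletion, beside an empty-vector control. Better transformation with DH5α plasmid would show that losing methylation had been distorting the original comparison.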